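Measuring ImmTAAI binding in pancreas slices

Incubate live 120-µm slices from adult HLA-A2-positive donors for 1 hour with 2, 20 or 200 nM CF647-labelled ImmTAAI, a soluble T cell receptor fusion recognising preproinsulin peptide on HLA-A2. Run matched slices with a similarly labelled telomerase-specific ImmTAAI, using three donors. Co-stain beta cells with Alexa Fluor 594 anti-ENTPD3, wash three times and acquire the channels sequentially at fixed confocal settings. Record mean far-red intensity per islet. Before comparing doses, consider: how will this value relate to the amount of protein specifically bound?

Suppose I end up concluding that there is little specific binding, although the islets stained well and the telomerase control stayed flat across doses. What could I have missed? That control tests whether the protein sticks nonspecifically, but a flat reading doesn't tell me how much of the light came from the tissue itself.

Adult human beta cells are long-lived and accumulate lipofuscin, whose broad fluorescence extends into the far red. To matter, it only needs to vary between islets by about as much as the bound dye contributes. A particular peptide-HLA complex is usually scarce, roughly tens to a few thousand copies per cell, so I expect a faint surface signal around bright cytoplasmic granules. Averaging over the islet pools the two. Matched slices share a donor but contain different islets, so subtracting the control leaves a small difference between large, variable numbers. I think this is likely to be a real problem.

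Could Alexa Fluor 594 contribute too? Sequential acquisition removes most crosstalk, and it absorbs only weakly near 640 nm. I expect a smaller offset, which an ENTPD3-only slice would reveal.

I also wonder about saturation. These engineered receptors bind very tightly, so the upper doses may fill the available sites. A plateau could therefore be real, but I couldn't distinguish it from a background-dominated reading using these means.

I therefore expect mean intensity to be a substantial, variable autofluorescence baseline plus a modest binding signal. It won't be proportional to bound protein, and it will compress fold differences and may hide binding altogether. I would image slices without ImmTAAI from every donor, identify lipofuscin in a spare channel or by spectral or lifetime separation, and exclude those pixels. I would then measure far-red signal along ENTPD3-positive membranes at matched depths, subtracting the same-dose telomerase control before comparing doses.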